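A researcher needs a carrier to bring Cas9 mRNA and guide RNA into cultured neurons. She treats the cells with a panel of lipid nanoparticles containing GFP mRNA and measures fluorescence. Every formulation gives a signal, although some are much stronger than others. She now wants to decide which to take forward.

Compare editing before discarding any dimmer formulation.

1. Why is fluorescence insufficient? It tracks one short mRNA, whereas editing needs a long mRNA and a guide together. A particle that is several times brighter can be the poorer editor.

2. What should she measure? She should deliver Cas9 mRNA and one guide with each candidate, at matched doses in at least triplicate, then compare sequenced indel fractions and viability around day 14.

3. Should she favor dim particles? No. Evidence for reversals is narrow, and only her editing data can settle the order.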